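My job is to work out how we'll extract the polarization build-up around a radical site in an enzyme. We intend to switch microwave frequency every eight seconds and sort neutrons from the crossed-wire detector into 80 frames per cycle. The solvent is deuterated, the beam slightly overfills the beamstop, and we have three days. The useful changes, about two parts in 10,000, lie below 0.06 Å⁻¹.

What strikes me is that I'll recognise the signal solely by its repeating with the cycle. That test separates it from noise and from fixed background. It can't separate it from anything in the apparatus that also repeats, however long we count.

The candidate here is the detector. Its pixels could rise and fall with the framing, and the overfilled stop gives a few of them enormous weight. The resulting background would be worst at low Q, just where I need the data. If it opposes the signal, I could conclude that no polarization builds up; if it reinforces it, I'd claim too much.

The known modulation is around 7 × 10⁻⁴ per pixel, shifts phase between rows, and probably arises in the readout. That figure comes from a single detector, so I need our own. Since it mimics transmission in the bright spots and spreads along their wires, I'll trim the beam and won't normalize by those spots. I'll share the time with matched solvent, aiming for comparable statistics and leaving microwaves, trigger, frames, geometry and beamstop unchanged. After scaling the runs alike and removing each cycle mean, I'll calculate cosine and sine coefficients at every Q. Subtracting both solvent coefficients from the enzyme's gives me the data to fit.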